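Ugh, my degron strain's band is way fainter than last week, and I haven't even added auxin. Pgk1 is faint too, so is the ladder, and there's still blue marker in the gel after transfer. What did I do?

It looks like an incomplete transfer, so your degron is probably fine. The faint ladder and marker left in the gel put the problem at the blotting step.

Check the time and current against last week's, then suspect reused or wrongly mixed buffer, followed by a loose sandwich. Coomassie on the gel and Ponceau on the membrane will show how much stayed behind.

Rerun the same samples with fresh buffer and snug pads, rolling out bubbles. For wet transfer, use 25 mM Tris, 192 mM glycine and 10 to 20% methanol, kept cold, at 100 V for 60 to 90 minutes, or 30 V overnight for large proteins. Wet PVDF in methanol first.

Include last week's lysate if you have any. A matching ratio to Pgk1 means nothing has changed.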